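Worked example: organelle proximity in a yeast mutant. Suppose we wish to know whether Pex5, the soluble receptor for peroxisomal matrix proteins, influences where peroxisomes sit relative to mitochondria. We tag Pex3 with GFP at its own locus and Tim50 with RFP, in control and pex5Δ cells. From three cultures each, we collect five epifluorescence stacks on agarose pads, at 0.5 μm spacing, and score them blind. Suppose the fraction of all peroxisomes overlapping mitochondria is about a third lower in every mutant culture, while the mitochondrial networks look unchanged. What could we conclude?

A cell without Pex5 has spent its whole life unable to import most peroxisomal matrix proteins. It still builds peroxisomal membranes and inserts Pex3, because that route uses Pex19. The GFP spots therefore remain valid markers, although the compartments have altered contents and may be smaller. In ordinary glucose medium, the cell has little need for peroxisomal metabolism and grows nearly normally.

Such a cell might have fewer peroxisomes, which would reduce the number of overlaps. The measurement, however, is a fraction of all peroxisomes. Halving their number leaves each one's chance of lying beside a mitochondrion essentially unchanged, so abundance alone does not explain the result. Smaller size could contribute, but yeast peroxisomes are already near or below the optical resolution limit. Their apparent width is set largely by the microscope, and a loss of a third would probably need a conspicuous change in the spots. Recording spot number, width and brightness from the existing stacks would reveal one.

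On transfer to the pad, the cell is confined under a coverslip and gradually loses access to oxygen and, in an unsupplemented pad, nutrients. A long wait could fragment its mitochondria and change the overlap. Five stacks take only minutes, however, both strains undergo the same handling, and the networks look unchanged. Peroxisomes also move between exposures, and the 0.5 μm steps blur near neighbours together, but these effects should be shared and would mostly dilute a real difference.

The reasonable conclusion is that Pex5 does influence peroxisome position: without it, the fraction lying close to mitochondria falls by about a third under these conditions. The experiment does not establish that Pex5 is itself a tether, since it could act through its cargo or the state of the organelle, and optical overlap shows proximity without proving membrane contact.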